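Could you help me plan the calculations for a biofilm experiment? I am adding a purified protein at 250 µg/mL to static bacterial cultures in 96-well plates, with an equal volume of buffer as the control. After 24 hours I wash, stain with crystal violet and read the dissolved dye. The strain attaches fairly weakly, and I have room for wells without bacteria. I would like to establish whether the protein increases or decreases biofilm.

The most important choice is to give treated and control cultures the same blank. Added protein can cause more staining in sterile medium than in a culture, so subtracting protein-only wells can make an inactive protein look inhibitory. How often this happens is unknown, so build the check into your plates.

1. Put four groups on every plate: culture with protein (Cp), culture with buffer (Cb), sterile medium with protein (Sp) and sterile medium with buffer (Sb). Handle them identically and average replicate wells.

2. Graph the raw values. Cb must be clearly above Sb, or you have too little biofilm to detect inhibition.

3. Calculate Cp − Sb and Cb − Sb. Test their difference, D = Cp − Cb, using independent experiments as the replicates.

4. Present I = Sp − Sb alongside it as the protein's interference with the assay.

5. Compare Sp with Cp. A background cannot exceed the total that contains it, so if Sp is clearly higher, do not subtract it or round the resulting negatives up to zero. Finding Sp lower does not establish that it is additive.

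6. Work out how much the blank matters. If a fraction f of the interference remains in cultures, the true effect is D − fI. Assuming f is between zero and one, that spans D − I to D, before sampling error.

7. Interpret the result. Extra dye retention cannot explain a clearly negative D, but it could explain a positive D smaller than I. For D near zero, report no detectable change in staining and disclose I. Resolve doubtful cases by microscopy or viable counts of attached cells.

If I is tiny beside the effect you care about, either blank will do. Otherwise, reserve separate blanks for a background shown to be equal with and without cells.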